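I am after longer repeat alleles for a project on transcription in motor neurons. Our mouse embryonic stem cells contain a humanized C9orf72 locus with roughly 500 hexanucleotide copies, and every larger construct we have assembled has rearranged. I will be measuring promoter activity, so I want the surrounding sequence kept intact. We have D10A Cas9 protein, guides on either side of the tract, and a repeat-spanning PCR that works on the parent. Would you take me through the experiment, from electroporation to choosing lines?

Go ahead with your D10A protein. A nickase can be a dead end at the FXN and TCF4 triplet repeats, where you would start with a wild-type Cas9 cut beside the tract. Your locus is C9orf72, where nicking does produce expansions and favors them severalfold over contractions. Cutting there often shortens the tract and usually leaves flanking indels, which would complicate your promoter measurements.

1. Choose guides in unique sequence about 15 bp from the repeat. Test each side separately, since position can matter and two guides together could create a double-strand break.
2. As a starting recipe, precomplex about 120 pmol of nickase with 230 pmol of guide RNA and electroporate two million cells. You need neither a donor nor drug selection.
3. Subclone untreated cells in parallel to see how much the tract changes on its own.
4. Plate on feeders, move the cells to gelatin after two days, and pick colonies ten days after electroporation.
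5. Plan on 200–300 colonies. Published experience is mixed, so use your first plate to check that nicking works in your line and to estimate the expanded fraction p. For a 95% chance of at least one expansion, you need ln(0.05)/ln(1−p) colonies, which is about 300 if p is 1%.
6. Run your spanning PCR with parental DNA on every gel. Do not count an empty lane as a gain, because a primer site may have been lost.
7. Use long reads to establish each candidate's length, purity and mosaicism.
8. Sequence both flanks, even though nicks tend to spare them. Keep treated siblings of unchanged length as controls, and verify the guide site before any second round.

Choose lines with a single dominant, longer allele and unaltered flanks for your transcription work.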